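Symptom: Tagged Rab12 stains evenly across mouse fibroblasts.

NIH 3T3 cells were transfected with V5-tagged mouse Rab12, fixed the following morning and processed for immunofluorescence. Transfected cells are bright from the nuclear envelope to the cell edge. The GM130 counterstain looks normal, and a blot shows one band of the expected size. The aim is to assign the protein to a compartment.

Likely cause: Excess soluble Rab12 has been fixed in place and is covering the Golgi signal. Detergent cannot release it once it is crosslinked, and switching the tag to the other end leaves the same background.

Remedy: Start with fresh, living cells and extract them before they meet any fixative. Dilute digitonin opens the cholesterol-rich plasma membrane while leaving internal membranes mostly intact.

1. Prepare 110 mM potassium acetate, 20 mM HEPES (pH 7.2) and 2 mM magnesium acetate. Make a fivefold concentrate too, and chill both.
2. About a day after transfection, wash the coverslips gently twice with 1× buffer.
3. Apply 40 µg/mL digitonin in 1× buffer for 5 minutes on ice.
4. Wash once with 1×, incubate for 5 minutes in 5×, and wash once more with 1×.
5. Fix for 15 minutes in 4% paraformaldehyde and wash with PBS.
6. Block for 30 minutes in PBS containing 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine.
7. Stain for V5 and GM130 as usual.

Verification: The conditions rest on qualitative HeLa images and have not worked equally well in every lab. Test them in your fibroblasts alongside unextracted, untransfected and soluble GFP coverslips. Look for loss of haze, normal GM130 shape, no V5 signal in untransfected cells, and GFP gone from the cytoplasm.

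Adjustments: If GFP lingers, raise the digitonin concentration or time. If cells lift or the Golgi distorts, lower them. If V5 vanishes altogether, replace the 5× incubation with 1×, since salt can strip weakly bound protein and this step has not been shown to be essential.

Limits: You will see only protein that resists extraction. This neither gives the bound fraction in living cells nor rules out other locations. Keep direct fixation if the soluble pool is your subject.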